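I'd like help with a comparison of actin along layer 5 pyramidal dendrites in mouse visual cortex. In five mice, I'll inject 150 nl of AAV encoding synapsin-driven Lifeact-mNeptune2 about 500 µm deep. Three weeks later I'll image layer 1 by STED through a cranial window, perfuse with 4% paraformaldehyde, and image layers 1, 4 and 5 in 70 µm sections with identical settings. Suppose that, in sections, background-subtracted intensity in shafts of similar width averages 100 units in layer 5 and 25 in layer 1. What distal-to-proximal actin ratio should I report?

Lifeact binds F-actin weakly and reversibly, so shaft brightness reflects the local supply of probe, both bound and free, as well as actin. The fusion is made mainly in the soma and must travel roughly 500 µm to layer 1. Could the fluorescent protein affect that? Three weeks is ample for a freely diffusing probe, but any aggregation, retention or degradation of the mNeptune2 fusion could leave distal dendrites severalfold dimmer with unchanged actin. Identical settings cannot correct this.

Report 0.25 as a distal-to-proximal Lifeact-mNeptune2 fluorescence ratio only. To estimate an actin ratio, compare with Lifeact-EYFP and with phalloidin within traced shafts, avoiding fields previously bleached by STED.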